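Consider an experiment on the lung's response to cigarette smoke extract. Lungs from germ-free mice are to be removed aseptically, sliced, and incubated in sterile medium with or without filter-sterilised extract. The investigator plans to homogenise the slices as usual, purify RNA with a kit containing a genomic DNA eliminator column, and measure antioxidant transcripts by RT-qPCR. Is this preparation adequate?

A hasty review would treat these slices like sputum and demand an unnecessary step. RNA from stable COPD sputum retains bacterial DNA despite an eliminator column, most likely because some bacteria resist lysis. Such samples need vortexing with small ceramic beads before the RNeasy Plus Mini column. These lungs, however, come from germ-free animals and remain sterile throughout, so there are no resident bacteria to contribute DNA. The investigator should homogenise and extract as planned, including the ordinary control without reverse transcriptase for mouse genomic DNA.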